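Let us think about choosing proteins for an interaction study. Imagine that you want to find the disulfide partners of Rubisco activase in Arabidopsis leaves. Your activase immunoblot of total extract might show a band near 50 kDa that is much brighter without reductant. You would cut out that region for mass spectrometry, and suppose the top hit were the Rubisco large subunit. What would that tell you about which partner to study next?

The usual move is to call the band a complex and chase the top hit, but the Rubisco large subunit fills that slice whether or not any complex exists. Omitting reductant strengthens the activase blot signal at that very position, probably through nonspecific binding. So you have no partner yet. Overlay the blot on a protein stain, and provisionally call a coinciding band background. Then run an unreduced activase knockout with equal large subunit loading. Start partner work only if the band disappears there and is independently shown to contain activase.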